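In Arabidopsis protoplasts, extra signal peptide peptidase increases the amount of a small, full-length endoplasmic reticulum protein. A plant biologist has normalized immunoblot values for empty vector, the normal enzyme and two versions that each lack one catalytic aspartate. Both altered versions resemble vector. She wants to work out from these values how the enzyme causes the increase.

Ordinarily, wild type minus aspartate mutant is taken as cleavage's contribution, but the aspartates may also grip and shield an uncut partner. Schematically, level = baseline + cleavage effect + binding effect. Removing either aspartate can erase both effects, so subtraction cannot separate them. Therefore add a PAL-motif mutant, which keeps both aspartates, confirm its inactivity on a known substrate, and measure binding by co-immunoprecipitation. If (mutant − vector)/(wild type − vector) is near one across replicates, cutting is unnecessary. Values near zero for every inactive mutant favor proteolysis only if binding survives.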